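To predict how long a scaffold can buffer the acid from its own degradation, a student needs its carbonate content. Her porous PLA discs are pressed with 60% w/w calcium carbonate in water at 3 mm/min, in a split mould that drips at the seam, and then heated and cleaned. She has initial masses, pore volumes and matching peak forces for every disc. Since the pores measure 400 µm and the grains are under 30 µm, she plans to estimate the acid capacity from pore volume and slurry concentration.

Each mole of carbonate consumes up to two moles of acid, so maximum capacity is 2Δm/100.1 moles, where Δm is the retained mineral in grams. Pore volume cannot supply Δm, because mineral must both enter and survive washing.

Entry takes place while the seam drains, over a time equal to stroke divided by speed. Travelling 5 mm takes 100 seconds at 3 mm/min, against two seconds at 150 mm/min. The longer interval probably lets the slurry dewater until it cannot flow into even wide pores. The same peak force is reached, but the coating is scarce.

It follows that she should press fresh, weighed discs at 100–200 mm/min directly to a force below yield, checking overshoot on a spare. She should heat them in their surrounding powder, cool, sonicate in water for 30 minutes, dry and reweigh. That measured gain belongs in the capacity formula.

The penalty for slow pressing is not well quantified, so she should also reweigh her original discs and section both kinds before modelling buffer lifetime.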